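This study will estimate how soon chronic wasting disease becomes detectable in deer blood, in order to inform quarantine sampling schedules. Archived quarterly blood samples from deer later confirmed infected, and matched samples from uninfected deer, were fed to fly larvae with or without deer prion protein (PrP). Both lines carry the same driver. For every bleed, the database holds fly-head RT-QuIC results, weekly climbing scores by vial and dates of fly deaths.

Dating onset from the first positive fly RT-QuIC would miss infected bleeds, because blood, unlike brain, can impair flies without detectable seeding. We will instead regress climbing score on age for each vial. A bleed will be presumptively positive when decline is significantly faster than with matched uninfected blood in PrP flies alone. Shorter survival will support calls, and negative seeding will never reverse them. Onset of detectability will be bracketed by the first positive bleed and its predecessor. Because early effects are weak and no cutoff is validated, we will first check the rule on blinded known samples.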